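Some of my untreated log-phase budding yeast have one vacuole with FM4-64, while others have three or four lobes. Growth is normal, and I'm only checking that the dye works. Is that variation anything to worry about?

No, that's normal. Log-phase budding yeast typically have one to a few vacuole lobes, which continually fuse and divide, so the number varies with cell cycle stage, strain and medium.

If you see crisp rings outlining the lobes, the dye is working and has reached the vacuole membrane. You may also see a thin tubule or string of vesicles extending into the bud, which is normal vacuole inheritance.

For later comparisons, keep the imaging medium the same and avoid resuspending in water, since low osmolarity makes the lobes fuse, while high salt fragments them. You're fine to go ahead.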